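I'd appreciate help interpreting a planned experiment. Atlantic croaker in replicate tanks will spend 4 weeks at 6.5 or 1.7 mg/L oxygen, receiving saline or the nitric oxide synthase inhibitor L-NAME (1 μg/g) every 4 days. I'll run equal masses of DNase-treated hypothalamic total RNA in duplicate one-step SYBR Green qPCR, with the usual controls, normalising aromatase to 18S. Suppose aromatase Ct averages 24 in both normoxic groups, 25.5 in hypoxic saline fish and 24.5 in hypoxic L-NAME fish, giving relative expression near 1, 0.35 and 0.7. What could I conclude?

We can begin by converting cycles into amounts. With near-perfect efficiency, a 1.5-cycle delay gives 0.35 of control, and a half-cycle delay gives 0.71.

Could hypoxia or L-NAME have shifted 18S and manufactured this pattern? Hypoxia can reduce ribosome production, but 18S would need to change nearly threefold to explain the main effect and twofold to explain the rescue. We loaded equal masses of total RNA, which is mostly ribosomal, so such shifts are implausible. Better still, our raw aromatase Cts already reproduce the normalised values, which means 18S must be essentially flat across groups.

Could L-NAME simply raise aromatase regardless of oxygen? It would need to gain about a cycle in normoxic fish too, and both normoxic groups sit at 24. Its effect therefore depends on hypoxia. The drug does act throughout the body, including on blood vessels, so we can't locate its action within the hypothalamus, although that doesn't undermine the expression result.

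Provided the oxygen-by-drug interaction holds on ΔCt values with tanks as the units, we can conclude that four weeks of hypoxia lowers hypothalamic aromatase mRNA by about 65%, and that L-NAME doubles the hypoxic level, recovering roughly half the loss. This supports a contribution from nitric oxide synthase activity to the suppression. The remaining deficit could reflect incomplete inhibition between injections or another pathway, and we would need separate measurements to extend the conclusion to aromatase activity or oestrogen production.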